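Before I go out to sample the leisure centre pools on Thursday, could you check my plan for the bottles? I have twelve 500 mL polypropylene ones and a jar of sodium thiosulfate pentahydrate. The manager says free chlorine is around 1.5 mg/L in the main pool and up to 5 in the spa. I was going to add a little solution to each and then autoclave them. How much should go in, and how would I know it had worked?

Add 0.5 mL of a 1.8% solution (1.8 g of pentahydrate in 100 mL of deionised water) to each bottle. That gives the usual 18 mg/L, enough for about 5 mg/L of chlorine. Since the spa is at that limit, I'd simply put 1 mL in all twelve, which won't harm recovery.

Autoclave at 121 °C for 15 minutes with the caps loose, and tighten them once cool. Thiosulfate survives this.

To check, fill one spare treated bottle with spa water, mix, and test with DPD. It should stay colourless for both free and total chlorine, while untreated water turns pink.

On Thursday, don't rinse or overflow the bottles, leave a little headspace, and measure chlorine on a separate sample.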